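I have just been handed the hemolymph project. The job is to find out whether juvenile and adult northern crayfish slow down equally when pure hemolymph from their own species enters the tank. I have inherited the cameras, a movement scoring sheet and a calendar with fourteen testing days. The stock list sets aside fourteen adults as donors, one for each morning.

A quick comparison could mistake donor differences for age differences if juveniles and adults run on different days. Wound rinse survives about a month frozen, so three pooled donors might replace my fourteen. However, evidence on freezing is mixed, and I cannot assume pure hemolymph behaves like rinse. I will first test fresh hemolymph, frozen hemolymph and water at my planned dilution. If freezing preserves the response, I will pool once, immediately freeze daily aliquots at −20°C, and dilute after thawing, running both ages and water controls every day.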